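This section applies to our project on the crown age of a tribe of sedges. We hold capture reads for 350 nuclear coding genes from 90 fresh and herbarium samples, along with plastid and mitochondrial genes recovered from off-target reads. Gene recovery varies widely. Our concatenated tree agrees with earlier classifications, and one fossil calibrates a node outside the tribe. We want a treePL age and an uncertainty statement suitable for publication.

Date several differently processed matrices and publish the spread of ages.

1. Align identical loci and samples in at least two ways, one codon-aware. Processing can move ages by tens of percent on an unchanged backbone, and resampling one alignment cannot detect this.
2. Filter each alignment at 15%, 50% and 80% of genes per sample, because incomplete samples can distort relative depths. Retain the taxa defining the crown and fossil nodes.
3. Redo branch lengths, smoothing cross-validation and bootstrap dating for each version. Hold the calibration constant so that differences reflect processing.
4. Date each organellar genome separately, treating mitochondrial genes cautiously because they are slow and often patchy.
5. Where intervals do not overlap, compare crown-to-calibration depth ratios and inspect outgroup alignments and long tips. Change one step at a time and repeat on shared taxa to isolate the cause.
6. Vary the calibration age and clock model on the preferred, youngest and oldest versions, since these add uncertainty.
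7. Tabulate all estimates and intervals, prefer one by data quality, and headline a sensitivity range rather than a 95% interval. Evidence is too limited to predict a shift's direction or supply a correction factor.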